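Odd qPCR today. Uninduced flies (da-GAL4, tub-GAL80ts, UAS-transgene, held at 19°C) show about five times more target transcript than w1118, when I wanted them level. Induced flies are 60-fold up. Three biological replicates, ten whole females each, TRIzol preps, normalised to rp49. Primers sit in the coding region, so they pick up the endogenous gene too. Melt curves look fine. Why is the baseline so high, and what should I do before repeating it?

My best bet is real leak. GAL80ts rarely represses a strong driver like da-GAL4 completely, and UAS constructs have some basal expression of their own. If the endogenous gene is weakly expressed, a little leak easily gives fivefold. Genomic DNA is next, since TRIzol carries some over and the transgene adds a template that melt curves won't distinguish. A background difference from w1118 is less likely.

1. Run no-RT controls on your existing RNA. If they come within about five cycles of the samples, treat with DNase and remake the cDNA. Check too that rp49 Cts are similar across groups.
2. Test the existing cDNA with transgene-specific primers and a pair in an endogenous UTR absent from the construct. Raised endogenous transcript points to background or ovary differences, so match age, mating and feeding.
3. In the repeat, include UAS-only and driver plus GAL80ts flies at both temperatures. If UAS-only flies are equally high, the insertion leaks and you'd need another insertion to lower it. If only the full genotype is high, use 18°C or add a second GAL80ts copy.

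Freeze uninduced flies straight from the incubator, so they don't sit warm on the bench.

You still have twelvefold induction over uninduced flies. If those have no phenotype, it's reasonable to carry on, using them as the comparison and reporting the leak.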